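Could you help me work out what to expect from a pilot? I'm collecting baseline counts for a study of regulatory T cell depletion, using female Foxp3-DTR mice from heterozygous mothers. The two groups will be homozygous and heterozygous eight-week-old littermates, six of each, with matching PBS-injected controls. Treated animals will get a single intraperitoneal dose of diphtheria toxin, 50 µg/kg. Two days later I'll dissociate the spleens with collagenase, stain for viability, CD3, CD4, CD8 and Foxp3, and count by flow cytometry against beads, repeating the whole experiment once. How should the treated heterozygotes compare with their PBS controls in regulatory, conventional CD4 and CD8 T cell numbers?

Foxp3 is on the X chromosome, so in the usual Foxp3-DTR knock-in the receptor is subject to random X inactivation. In a heterozygous female, roughly half the regulatory T cells (Tregs) express the DTR allele and are sensitive to toxin. The others express the wild-type allele and are resistant. In homozygotes, essentially all Tregs are sensitive.

Could the toxin lower T cell counts on its own? It would have to enter cells lacking the engineered receptor, and the mouse's native receptor binds it so poorly that mouse cells are roughly a thousandfold or more resistant than human cells. A single 50 µg/kg injection, about 1 µg per mouse, is a standard dose for this model. Non-specific effects are mainly a concern with high or repeated dosing, and should not appreciably move splenic counts at two days.

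**Treated heterozygotes should have roughly half as many splenic Tregs as their PBS controls, with essentially unchanged conventional CD4 and CD8 numbers.** If Tregs start at around 10–15% of CD4 cells, expect roughly 5–8% after treatment. Individual mice will vary because X inactivation is not always evenly balanced. The surviving Tregs will also begin proliferating to refill the compartment, so the measured loss may be somewhat less than half, although full recovery generally takes longer than two days.

Those survivors are functional and sufficient to prevent any substantial expansion of conventional T cells over this interval. Total CD4 counts may dip by roughly 5% simply because they include the lost Tregs, so use the Foxp3-negative CD4 gate for that comparison. Treated homozygotes, by contrast, should lose around 90% or more of their Tregs.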